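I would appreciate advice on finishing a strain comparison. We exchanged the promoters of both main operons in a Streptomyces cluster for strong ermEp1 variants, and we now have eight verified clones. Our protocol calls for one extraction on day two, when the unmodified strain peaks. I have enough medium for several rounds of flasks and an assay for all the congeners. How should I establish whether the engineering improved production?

A quick day-two comparison could label your best clone a failure. The parent will have finished, while the clones may have started about half a day later and still have days of production ahead. Evidence for this shift comes from a narrow set of conditions, so establish its size in your system.

Spend your first round on triplicate cultures of every strain. Collect material for dry biomass and congener analysis every 12 h, more often between 12 and 30 h, and do not stop before 96 h or while titers are climbing. Give onset as the window between the last sample without product and the first with it. Then compare each clone's maximum with the parent's.

Use the second round to separate timing from strength. Follow reporter fusions of the old and new promoters in the same host and medium, on the same schedule. Subtract promoterless activity, divide by dry biomass, and verify against cluster RNA.

In the third round, examine balance using single replacements and a pairing of one strong promoter with one near native strength. Keep whichever makes the most of your desired product.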